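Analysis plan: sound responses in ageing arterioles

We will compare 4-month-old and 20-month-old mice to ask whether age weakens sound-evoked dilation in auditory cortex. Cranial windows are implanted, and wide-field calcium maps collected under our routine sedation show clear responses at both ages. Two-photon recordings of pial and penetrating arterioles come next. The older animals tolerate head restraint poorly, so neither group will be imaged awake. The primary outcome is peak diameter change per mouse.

Arteriolar dilation can almost vanish under chlorprothixene while wide-field calcium responses look normal. Our maps therefore cannot validate the routine sedation, and suppressing dilation in young mice could erase an age difference.

Both groups will be briefly induced and maintained on about 1% isoflurane, without chlorprothixene premedication. This dose delays dilation but preserves or enlarges it, whereas blunting is reported above roughly 1.5%. Once resting diameter stabilises, we will present 2 seconds of 80 dB white noise, interleaved with silent trials. Vessels will be matched for size and depth, and anaesthetised pilot traces will set the peak window and trial spacing.

From trial averages, we will calculate 100 × (peak diameter − baseline diameter) / baseline diameter, also reporting baseline diameter, onset time and peak time.

Evidence for these drug effects is limited and laboratories disagree, so we will compare ages only after confirming that dilation in young mice clearly exceeds silent-trial fluctuations. Conclusions will apply to anaesthetised animals, since even light isoflurane alters neurovascular coupling.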